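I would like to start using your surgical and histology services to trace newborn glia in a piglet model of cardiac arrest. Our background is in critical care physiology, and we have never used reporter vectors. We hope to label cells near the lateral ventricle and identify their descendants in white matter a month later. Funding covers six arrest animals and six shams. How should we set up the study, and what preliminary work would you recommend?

We recommend a small labeling pilot before committing your twelve animals, ideally with two or three additional piglets. Our first choice would be a VSV-G pseudotyped GFP retrovirus, which permanently marks dividing cells and their descendants. Lentivirus is the fallback if labeling is sparse, but it also labels nondividing cells. AAV dilutes out with division.

1. Arrange animal and biosafety approvals, and confirm that your arrest model gives both white matter injury and reliable survival for a month.

2. Pilot image-guided injections into the subventricular zone, starting around 5 to 10 µl per site at 10^8 TU/ml or higher. Examine one brain within a week for targeting and spread, and the others at a month for persistent expression.

3. Inject two to three days before arrest, so both groups start with comparable labeled populations. Randomize within litters, balance sexes, and give shams identical injections, anesthesia and instrumentation.

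4. Perfuse at one month and stain for GFP with Olig2 and PDGFRα for oligodendrocyte precursors, CC1 for mature oligodendrocytes, GFAP for astrocytes and Iba1 for microglia. Validate these on pig tissue first.

5. Count blind in predefined regions, excluding the needle track and treating each piglet as one observation.

Six per group will detect only large effects, so choose one primary outcome and allow for deaths. To start, please send us the piglets' age, your survival rates and any archived brain tissue for antibody testing.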